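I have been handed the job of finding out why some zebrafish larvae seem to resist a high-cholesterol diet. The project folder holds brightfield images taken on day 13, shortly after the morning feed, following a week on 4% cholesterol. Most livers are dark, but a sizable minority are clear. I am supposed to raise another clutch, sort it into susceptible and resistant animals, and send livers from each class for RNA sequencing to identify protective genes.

Everything downstream depends on whether a clear liver really marks a nonresponder. These fish had just eaten, and in that state I should expect about a third of responders to look clear. My resistant pool could consist mostly of susceptible fish, and deeper sequencing would never repair those labels.

I am tempted to skip food for just one day, for fear of draining liver fat. But opacity actually builds over two days without food, and 24 hours would leave most of the sorting error in place. Richer food would not solve it either. I need about 48 hours.

I will work out the schedule from a day 15 collection.

1. From day 6, I will feed 4% cholesterol by weight twice daily, with sibling controls on matching unsupplemented food.
2. On day 13, I will feed at 09:00 and move everyone to clean water at 11:00. They will get no further food.
3. I will keep some from each diet in single wells and photograph them at 0, 24 and 48 hours. The evidence for the timing is slim, and this will show which interval best separates the diets in our line.
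4. At 11:00 on day 15, I will anesthetize and image the larvae with lighting, exposure and white balance locked.
5. I will score them by eye and divide mean liver gray value by that of neighboring muscle, reading low values as dark.
6. I will make sure that the fasted controls are clear, since starvation itself can fatten a liver, and stain spare larvae with Oil Red O.

Only then will I assign sequencing pools. If hardly any clear livers remain, there may be no resistant class to sequence, and I should say so before we pay for libraries. Any genes we find will relate to fasting-associated steatosis at 48 hours. The images alone will tell me nothing about inflammation or fibrosis.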